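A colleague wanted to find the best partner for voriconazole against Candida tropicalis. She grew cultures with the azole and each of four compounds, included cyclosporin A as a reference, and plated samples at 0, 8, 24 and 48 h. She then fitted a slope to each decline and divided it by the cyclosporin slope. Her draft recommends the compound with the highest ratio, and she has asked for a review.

A falling count reflects the cells that die first, while the survivors decide what happens later. In an azole-tolerant strain they may resume growing by day three, even with cyclosporin A present, so equal slopes can conceal opposite outcomes. She should repeat the experiment through 72 h, plating washed cells on drug-free agar even from clear cultures. She should then rank by log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h), treating undetectable counts as tied. Evidence for this regrowth is limited and comes from C. albicans with fluconazole, so her late plates will show whether it applies here.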